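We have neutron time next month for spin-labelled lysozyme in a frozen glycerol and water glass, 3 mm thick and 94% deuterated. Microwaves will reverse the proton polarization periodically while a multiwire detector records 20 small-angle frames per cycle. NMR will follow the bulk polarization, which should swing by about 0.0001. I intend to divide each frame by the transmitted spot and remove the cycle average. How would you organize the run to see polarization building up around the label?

Reserve about as much time for matched solvent as for protein. Give it exactly the same microwave sequence, trigger, framing, geometry and beamstop, after adjusting the stop for minimal leakage.

You need this because the detector's response may itself oscillate in step with the frames. Leaked beam carries that oscillation along the wires, creating a low-Q background that can rival or cancel your signal. Removing the average only takes away what is constant.

Drop the division by the spot. For your glass, ΔT/T ≈ 0.1ΔP predicts a transmission change of just 10⁻⁵. Detector modulation can be tens of times greater, and dividing would write it into every Q bin.

Put both runs on one scale and subtract each run's own cycle mean to obtain Z(Q,k) for frame k. Compute C = 0.1ΣZ cos(2πk/20) and S = 0.1ΣZ sin(2πk/20), then take protein minus solvent for both, since artefact and signal may differ in phase.

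This assumes the detector behaves alike in both runs. Cross-check by fitting the protein alone with a smooth background varying in Q and time, and report any disagreement as systematic uncertainty.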